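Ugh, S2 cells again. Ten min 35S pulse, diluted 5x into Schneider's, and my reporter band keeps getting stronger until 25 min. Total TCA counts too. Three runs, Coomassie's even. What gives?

Your chase isn't stopping the labeling. Rising total TCA counts with even loading mean the cells are still incorporating 35S. A fivefold dilution leaves all the label in the tube, and the cold amino acids in Schneider's may not be displacing the intracellular pool fast enough.

For the next run, I'd change these things:

- Remove the label. Spin for about 2 minutes at 500 g, rinse once and resuspend in chase medium at 25 °C, since cold medium slows turnover.
- Supplement both rinse and chase with 5 to 10 mM cold methionine, plus 2 mM fresh cysteine if you use mixed label. Check the pH, especially with cysteine hydrochloride.
- Take zero right after resuspension, and stop each aliquot in ice-cold PBS before lysing promptly.

Before doing more IPs, split one pulse between the old chase, the new chase, and the new chase with 100 µg/mL cycloheximide already in the medium. Take TCA counts at 0, 5, 10, 20 and 30 minutes. You want a plateau within about five minutes.

If only cycloheximide flattens the counts, keep it in every chase at the lowest dose that works. That's better than starting your fit once the counts plateau, which misses any early loss. The drug can alter degradation or trafficking, so compare the later decay rates with and without it. If the counts flatten but the reporter still climbs, it may be folding into a form your antibody binds better, so try a denaturing IP.

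Your three runs may still give a decay rate from 25 minutes onward, provided the TCA counts are flat by then and you have enough later points.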